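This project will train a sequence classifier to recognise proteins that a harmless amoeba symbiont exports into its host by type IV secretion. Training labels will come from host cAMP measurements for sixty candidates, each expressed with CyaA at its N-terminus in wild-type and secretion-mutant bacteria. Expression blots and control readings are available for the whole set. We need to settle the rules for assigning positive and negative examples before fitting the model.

No protein will be labelled negative from one fusion, however well expressed. Although signals are usually C-terminal, some substrates travel efficiently only with CyaA at that end, so our classifier could learn tag tolerance instead of secretion. We will test every unresolved candidate in both orientations, including those sharing domains, whose preferences can differ. Reproducible, secretion-dependent cAMP above background in either orientation earns a positive label. Two expressed negatives with working controls earn "not detected", and incomplete pairs stay out of training. Because the frequency of such misses is unknown, we will count changed labels.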